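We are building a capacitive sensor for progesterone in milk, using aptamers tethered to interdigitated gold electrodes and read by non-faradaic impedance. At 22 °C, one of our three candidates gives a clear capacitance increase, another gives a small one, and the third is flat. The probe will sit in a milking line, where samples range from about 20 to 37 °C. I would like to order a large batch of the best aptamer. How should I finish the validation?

Hold the order until you have compared all three across that temperature range. Your electrodes sense changes in the DNA layer, whose capacitance is roughly permittivity times area divided by thickness. That lets an uncharged steroid give a signal, but it makes the signal depend on refolding. Warming can shift the unbound shape, so your winner might go silent or reverse while still binding, and the flat candidate might respond.

1. Prepare three electrodes per aptamer and matched nonspecific DNA controls.
2. Thermostat them at 20, 25, 30, 35 and 37 °C, recording a stable blank C₀ each time.
3. Add increasing progesterone, allowing 15 minutes per addition, and keep the signed change R = C − C₀.
4. Fit responses above controls to R = Rmax·c/(KD + c), where c is free progesterone.
5. Sample more closely around any null, and check binding there by calorimetry.

Buy the aptamer that stays strong in one direction throughout, or regulate the probe's temperature away from its null. The evidence comes from cortisol gel transistors, so only this test will show whether yours reverse.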